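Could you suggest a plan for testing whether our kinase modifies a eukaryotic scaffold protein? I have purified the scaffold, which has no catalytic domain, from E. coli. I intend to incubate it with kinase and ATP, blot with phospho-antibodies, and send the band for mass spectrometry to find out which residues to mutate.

First blot and map untreated scaffold from the same preparation. E. coli kinases can phosphorylate serine, threonine and tyrosine even in proteins lacking kinase domains, and both your readouts would count that phosphate. How often this happens is unknown, and phosphatase may not clear it, so measure your baseline.

Divide each unsaturated phospho-signal by the scaffold amount, then subtract the no-kinase value from the complete-reaction value. Accept only reproducible increases requiring ATP and active kinase. Map treated and untreated samples together, and mutate only sites that appear or increase.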